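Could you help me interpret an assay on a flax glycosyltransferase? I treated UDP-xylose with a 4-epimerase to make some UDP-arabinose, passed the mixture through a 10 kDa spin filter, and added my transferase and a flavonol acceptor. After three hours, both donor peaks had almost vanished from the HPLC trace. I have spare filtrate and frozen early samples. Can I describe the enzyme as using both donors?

Only a spin filter stood between your epimerase and your assay. Enough activity can get through to refill one donor from the other, letting a strictly specific transferase empty both peaks.

Spike spare filtrate with fresh UDP-xylose, omit the transferase, and watch for new UDP-arabinose over three hours. If it appears, remove the epimerase another way and retest. Then identify the flavonol products, starting with your early samples. A single glycoside points to a single donor. Claim both donors only if xyloside and arabinoside both form in reactions shown to lack epimerase activity.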